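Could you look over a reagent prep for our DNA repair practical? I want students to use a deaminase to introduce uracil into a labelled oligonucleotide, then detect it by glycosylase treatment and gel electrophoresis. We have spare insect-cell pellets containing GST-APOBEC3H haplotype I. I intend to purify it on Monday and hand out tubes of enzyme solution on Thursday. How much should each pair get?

Give each pair enzyme-loaded beads, prepared on Thursday. This fusion may have no measurable activity after release from glutathione resin, which could mislead students into calling it a dead enzyme. Refrigerating Monday's beads would also cost activity.

Bind and wash just before class, then hand out 18 µL of 50% slurry in reaction buffer per pair. Have students promptly add 2 µL of 1 µM oligonucleotide, mix for two hours at 37°C, and take the supernatant forward for uracil detection. Rehearse once to confirm that this amount gives a visible band.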